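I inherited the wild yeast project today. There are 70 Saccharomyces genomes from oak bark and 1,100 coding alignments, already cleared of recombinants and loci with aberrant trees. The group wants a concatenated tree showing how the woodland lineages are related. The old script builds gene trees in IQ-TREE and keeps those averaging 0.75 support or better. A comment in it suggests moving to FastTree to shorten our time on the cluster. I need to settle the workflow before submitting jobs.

The same alignment tends to score much higher with FastTree's SH-like support than with IQ-TREE's SH-aLRT. If I changed the program and left 0.75 alone, poorly resolved genes could flood into the matrix without any error message.

So I'll save time within IQ-TREE, giving each core one locus: `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. If that drags, I can shorten the model list with `-mset`. Each gene's score will be its mean internal support, zeros included, divided by 100. I'll look at the histogram before accepting 0.75.

Should the queue force me onto FastTree, I'll need a new, probably higher threshold. I would run about 50 representative genes through both programs, find the value that best reproduces IQ-TREE's choices, and try it on fresh genes, since that procedure is unproven. This would also reveal the gap in yeast, which I don't know. Very different rankings would send me back to IQ-TREE.

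Whichever I use, the program, model and fraction kept go beside the threshold in my write-up.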